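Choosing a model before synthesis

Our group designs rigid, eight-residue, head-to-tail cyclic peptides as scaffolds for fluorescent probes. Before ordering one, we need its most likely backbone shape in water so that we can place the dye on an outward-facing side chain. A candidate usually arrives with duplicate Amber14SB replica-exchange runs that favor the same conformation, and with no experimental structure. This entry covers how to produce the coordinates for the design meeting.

1. Treat the duplicates as one opinion. Both can be held in a false basin whose exit needs coupled ψ flips, even with replicas at 455 K.
2. Run four protocols in generalized Born solvent: Amber96 and Amber14SB, each by replica exchange (eight 1 μs replicas) and simulated tempering (10 μs, 300–500 K). This variety matters most, because artifacts usually change with the protocol while the native fold reappears.
3. Remove the opening 10% and take equally many 300 K frames from each protocol, so that none outvotes the others.
4. Align the merged backbones, retain principal components explaining 80% of the coordinate variance, and apply HDBSCAN. Present the centroid of the biggest cluster, which favors the recurring shape.
5. If the original favorite differs, trace the distinguishing torsions and rerun it with only the temperature ceiling raised. A falling population at 300 K suggests it was trapped.
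6. Do not quote merged cluster sizes as probabilities, because the mixture is not an equilibrium ensemble. The procedure is untested for bound or N-methylated designs, so verify those by NMR.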